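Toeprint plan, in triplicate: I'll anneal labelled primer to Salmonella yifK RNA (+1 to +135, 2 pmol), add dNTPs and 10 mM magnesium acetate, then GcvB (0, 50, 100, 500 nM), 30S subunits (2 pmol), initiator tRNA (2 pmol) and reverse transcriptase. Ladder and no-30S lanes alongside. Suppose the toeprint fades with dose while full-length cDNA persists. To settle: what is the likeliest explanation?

GcvB goes in before the 30S subunits, so it gets first access to the yifK leader, where its G/U-rich region can pair with C/A-rich sequence near the ribosome binding site. Could it instead just be tying up subunits, as any added RNA might? Assuming a 10 µL reaction, mRNA and 30S are each about 200 nM, so GcvB runs from a quarter of the mRNA concentration to 2.5 times it. Sequestration at that modest ratio would need GcvB to compete well against a real initiation site stabilised by initiator tRNA. Nonspecific binding is generally much weaker than that complex, while these amounts are just what stoichiometric pairing requires, so sequestration is unlikely to account for the fading.

Persistent full-length cDNA argues against template degradation or inhibition of reverse transcriptase. The likeliest explanation is that GcvB pairs with yifK and prevents formation of the 30S initiation complex, consistent with direct translational repression. Quantify the stop at about +16 from the start codon as a fraction of lane signal, expecting the largest drop at 500 nM.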